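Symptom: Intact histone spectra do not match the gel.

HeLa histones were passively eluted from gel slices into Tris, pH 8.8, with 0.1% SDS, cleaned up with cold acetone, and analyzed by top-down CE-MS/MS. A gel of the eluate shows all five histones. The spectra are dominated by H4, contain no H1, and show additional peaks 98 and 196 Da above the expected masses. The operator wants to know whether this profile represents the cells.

Cause: This pattern arises when histones are precipitated with acetone straight from basic SDS buffer. Recovery favors small H4 over H1, and the extra masses probably come from reactive products of base-promoted acetone condensation. Do not assign them as proteoforms. Colder or shorter incubations are not dependable fixes.

Remedy: Start again with fresh eluate and use about 25% trichloroacetic acid (TCA), reserving acetone for the acidified pellet.

1. Add 33 µL of 100% (w/v) TCA dropwise per 100 µL, invert, and ice for 30 minutes.
2. Centrifuge (10,000 × g, 10 minutes, 4 °C) and discard the supernatant.
3. Rinse twice with 500 µL of ice-cold acetone (16,000 × g, 5 minutes, 4 °C).
4. Air-dry for 20 minutes, take up in 100 µL of LC-MS water, and dry under vacuum.
5. Reconstitute the acetone-free residue in 50 mM ammonium acetate, pH 9.

Verification: Support for this remedy is mostly qualitative. Confirm that a processed five-histone standard keeps H1 and gains no +98 Da series.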